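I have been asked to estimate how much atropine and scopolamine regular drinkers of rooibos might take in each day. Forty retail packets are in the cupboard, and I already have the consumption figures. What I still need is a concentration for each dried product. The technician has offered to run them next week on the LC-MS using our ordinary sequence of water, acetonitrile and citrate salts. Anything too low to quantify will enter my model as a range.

My estimate depends on measuring low concentrations, and that water could turn real contamination into nondetects. Citrate leaves these bases protonated, so they probably go out with the aqueous phase. Labeled standards cannot restore a vanished peak.

I'll ask her to begin with dry powder in plain acetonitrile, shaken for half an hour before salting. This advice rests on little evidence, so we'll first prepare spiked rooibos with and without water, holding acetonitrile constant. Unless the raw areas justify hydration, all forty packets get extracted dry before I model anything.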